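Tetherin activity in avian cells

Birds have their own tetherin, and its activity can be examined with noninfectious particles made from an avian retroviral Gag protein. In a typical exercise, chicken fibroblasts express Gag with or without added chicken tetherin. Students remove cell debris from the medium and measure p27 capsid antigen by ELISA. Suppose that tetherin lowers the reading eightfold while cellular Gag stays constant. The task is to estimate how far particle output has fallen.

A capsid assay cannot tell whether its antigen came from a particle. As tetherin suppresses particle release, free antigen may continue to escape until it makes up most of what remains. Eightfold is therefore probably a floor. For HIV-1 p24, differences of this order can correspond to some 20–40-fold in sedimented particles. Experience varies between laboratories, so the avian system needs its own check.

Keep a portion of each medium and centrifuge equal volumes for three hours at 23,000 g. Determine the amount of p27 in the input, pellet and supernatant, and verify that the last two sum to the first. For each culture, calculate f as pellet antigen divided by input antigen. Then:

pellet ratio = 8 × f(control) / f(tetherin).

Report this ratio, taking cellular Gag into account. It stays near eight only when the fractions are similar, and it tracks particle number only when Gag per particle is comparable. Confirm it by blotting a dilution series of the control pellet against the tetherin pellet, inspecting Gag processing as well.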